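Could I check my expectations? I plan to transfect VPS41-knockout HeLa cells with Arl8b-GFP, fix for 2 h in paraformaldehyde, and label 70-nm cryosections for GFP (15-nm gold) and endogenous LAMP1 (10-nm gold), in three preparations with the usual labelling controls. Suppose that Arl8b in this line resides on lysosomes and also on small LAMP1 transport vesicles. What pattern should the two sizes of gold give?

Arl8b-GFP will be overexpressed, so I first wonder whether it could spill onto vesicles that the native protein never visits. That would matter if you were using these images to establish where endogenous Arl8b lives. But you are taking residence on both compartments as given, and extra protein should mainly strengthen those signals and add some cytosolic label. The tag should also be tolerated, since it leaves the N-terminal membrane-binding helix free.

So I would expect both gold sizes together on two kinds of structure. Lysosomes, several hundred nanometres across with dense or lamellar contents, should carry 10-nm LAMP1 gold along the limiting membrane and 15-nm gold on or near its cytosolic face. Small vesicles, roughly 100 nm across, should also carry both, with only a few particles each. Many will show just one size, because only antigen exposed at the section surface labels efficiently.

Losing VPS41 should not release Arl8b, which binds membranes upstream of it. If anything, the vesicles may be easier to find because their fusion is impaired.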